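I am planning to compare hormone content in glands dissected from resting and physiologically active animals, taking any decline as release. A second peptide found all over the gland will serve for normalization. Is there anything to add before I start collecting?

Add an anatomical check before extraction. Stain to locate your hormone, then record whether each gland retains the regions richest in it. Exclude incomplete glands on that basis alone and count exclusions per group. If the hormone clusters in a piece that breaks off more readily in one state, dissection can erase most of the signal and pass for release. Your widespread peptide would scarcely change, since only a marker in the same location tracks that loss. Without confirmed completeness, give recovered amounts, mention possible tissue loss, and omit any release percentage.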